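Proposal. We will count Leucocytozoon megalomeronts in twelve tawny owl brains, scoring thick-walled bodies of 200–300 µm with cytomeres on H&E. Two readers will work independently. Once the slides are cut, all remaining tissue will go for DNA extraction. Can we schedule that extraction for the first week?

Review. The tissue would be gone while identification still rested on looks. Different things can look identical, and both readers would make the same mistake. Similarly, imaging mistakes clumps of matrix-deficient bacteria in virus-treated cultures for biofilm, which is why a matrix stain is advised.

Here, ordinary meronts packed into a vessel can pass for one megalomeront. Your count could run high, with nothing left to check.

Postpone extraction until you know whether the capsules are vessel walls. Cut adjacent 2 µm sections for smooth muscle actin, and examine each body for a cellular lining, luminal erythrocytes and branches. Agreement indicates a meront cluster. Keep each block until further levels have been searched for the enlarged host nucleus that marks a megalomeront.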